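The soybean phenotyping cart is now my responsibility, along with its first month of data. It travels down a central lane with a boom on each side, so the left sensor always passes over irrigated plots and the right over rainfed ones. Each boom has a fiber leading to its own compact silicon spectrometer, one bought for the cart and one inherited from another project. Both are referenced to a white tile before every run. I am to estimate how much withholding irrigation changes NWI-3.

Each treatment has been seen by only one spectrometer, so subtracting treatment means gives me the irrigation effect plus any disagreement between modules. More runs in this arrangement would just repeat that error.

The tile doesn't settle it. Silicon responds weakly at 970 nm, where stray light and leftover dark signal could matter without dividing out. That explanation is plausible rather than proven, and I have no dependable figure for the offset. But a band ratio reading 2% high raises the index by roughly 0.01, making the soybeans look drier.

First I'll look up each module's mirrors, grating and processing settings, and confirm that nothing changed during the month.

The essential job is to mount both fibers on one boom, aim them at the same patch and trigger them together. Height, field of view, tile and smoothing must match. I'll cover both treatments, including canopies as wet and dry as any in the existing data.

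For each module I'll compute (R970 − R880)/(R970 + R880). Taking the left as my standard, I'll graph d = left − right against (left + right)/2. With no trend, the corrected value is right + mean d. With a trend, I'll fit left = a + b × right by Deming regression, since both modules are noisy. If the bias is negligible, I can leave the values alone.

On another day I'll repeat the shared view over plots excluded from the fit and check that corrected differences scatter around zero. Then I'll convert the month's right-boom data and estimate the treatment effect, including calibration uncertainty alongside plot variation. Any other index we report needs its own check.

Until then, I can compare varieties within one side and run. A claim about the treatment difference would have to rest on something independent, such as leaf water potential supported by stomatal conductance.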